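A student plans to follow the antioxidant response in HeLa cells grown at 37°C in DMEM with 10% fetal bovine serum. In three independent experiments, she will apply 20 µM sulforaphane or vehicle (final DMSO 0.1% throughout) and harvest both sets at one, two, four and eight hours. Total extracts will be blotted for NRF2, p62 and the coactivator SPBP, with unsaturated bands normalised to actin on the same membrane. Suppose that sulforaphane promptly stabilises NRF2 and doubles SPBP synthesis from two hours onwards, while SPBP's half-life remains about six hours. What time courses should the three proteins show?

The solvent deserves a look because DMSO can alter transcription and scavenge radicals. At 0.1%, roughly 14 mM, its effects on HeLa cells over eight hours are usually slight. Each harvest also has a matched vehicle control, which accounts for both solvent and handling. DMSO would have to interact strongly with sulforaphane to mislead, and that is unlikely.

Sulforaphane itself reacts with thiols besides those of KEAP1, transiently depleting glutathione and causing toxicity with sufficient exposure. At 20 µM in serum-containing medium for eight hours, however, extensive death or a change in abundant, long-lived actin is unlikely. Total extraction also keeps nuclear movement of NRF2 from being mistaken for a change in amount.

The timing then follows from turnover. Doubling SPBP synthesis doubles its eventual steady state, but only half the remaining gap closes every six hours. Starting from steady state, the level relative to vehicle is 2 − 2^(−(t − 2)/6), where t is the time in hours, from two onwards.

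NRF2, normally degraded within tens of minutes, should therefore be clearly raised at one hour, reach several times control by two to four hours and remain elevated, perhaps easing, at eight. SPBP should be unchanged at one and two hours, about 1.2-fold at four and 1.5-fold at eight, with the four-hour rise hard to resolve by blotting. Because p62 needs new transcription and translation, it should also lag, rising modestly by four to eight hours, to an extent that depends on its autophagic turnover.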